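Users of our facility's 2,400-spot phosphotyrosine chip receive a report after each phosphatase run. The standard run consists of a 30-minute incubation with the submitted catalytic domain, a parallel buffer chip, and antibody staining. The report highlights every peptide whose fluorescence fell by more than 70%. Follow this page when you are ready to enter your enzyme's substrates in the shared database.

Enter highlighted peptides as candidates until you finish these checks, because protein covering a spot lowers fluorescence just as phosphate removal does.

1. Submit a catalytic mutant at matching concentration, and compare 1 − (treated / buffer signal) for both proteins. Inactive enzyme can flag more spots than active enzyme. Keep shared hits under review, since they may be trapped substrates.
2. Request separate runs with 100 µM orthovanadate and 600 µM free phosphopeptide. Expect preserved fluorescence, but continue regardless, because both can also block binding.
3. Have a treated chip probed for your enzyme to locate retained protein.
4. Have enzyme and buffer chips stripped before staining (6 M then 3 M urea, 20 minutes each, then water). Fluorescence that comes back was being masked.
5. Run solution time courses on leading hits, a random non-hit and a known substrate. Quench with 1% trifluoroacetic acid and quantify both peptide forms by HPLC. Change an entry to "substrate" only when you detect its product, as this is the one step that observes dephosphorylation directly.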